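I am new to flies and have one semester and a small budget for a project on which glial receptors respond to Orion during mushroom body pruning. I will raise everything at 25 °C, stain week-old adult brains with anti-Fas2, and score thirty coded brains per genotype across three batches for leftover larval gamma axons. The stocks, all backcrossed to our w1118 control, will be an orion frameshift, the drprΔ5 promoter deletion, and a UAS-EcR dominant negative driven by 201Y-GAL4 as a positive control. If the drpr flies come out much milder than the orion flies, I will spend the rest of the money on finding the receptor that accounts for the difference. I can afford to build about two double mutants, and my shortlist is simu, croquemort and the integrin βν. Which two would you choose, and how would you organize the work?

Your scoring should reveal a large difference if one exists. Fas2 stains gamma axons more weakly than alpha and beta axons, but the EcR control will show whether you can recognize leftovers, and backcrossing, coding and three batches cover background and observer effects. Week-old brains could miss a temporary delay, although that is acceptable if your question is why orion defects persist.

The bigger risk is reading a mild drpr phenotype as evidence for another receptor. That requires drprΔ5 to leave no working Draper in the glia that do the pruning. You are comparing a frameshift with a promoter deletion, which can leave much of the coding sequence available to another transcription start. Even a little protein, perhaps a shortened form, might finish the job by a week of age. I do not know that this happens here, but it would produce exactly the gap you intend to chase, with Draper as the only receptor. Double mutants would not expose the mistake, since losing a general engulfment helper could also worsen a partial Draper defect. Nor would a blank whole-brain Western exclude a little protein in a few pupal glia.

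Among your candidates, simu and βν are the more plausible contributors to recognition at the cell surface, while croquemort seems likelier to affect digestion after uptake. That ranking is tentative, and enhancement would not by itself show that either responds to Orion.

Request a drpr allele that disrupts coding sequence shared by all isoforms, and score it beside your planned stocks, ideally also over a deficiency to limit background effects without months of backcrossing. If it approaches orion in severity, drop the receptor hunt and make the allele difference your project. If it remains much milder, build the simu and βν doubles with that allele and score them against their single mutants. Both genes are on the second chromosome and drpr is on the third, so ordinary balancer crosses will do.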